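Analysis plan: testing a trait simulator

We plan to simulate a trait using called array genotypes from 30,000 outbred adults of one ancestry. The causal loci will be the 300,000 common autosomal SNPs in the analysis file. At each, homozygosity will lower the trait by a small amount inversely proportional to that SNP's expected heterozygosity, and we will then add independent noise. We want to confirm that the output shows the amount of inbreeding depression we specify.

For real traits measured alongside human array genotypes, the per-SNP estimator F_UNI yields shallower slopes than F_ROH, which counts only homozygous runs over 1.5 Mb. Homozygosity outside those runs brings extra variance with little signal. That makes F_ROH the usual preference there, with a comparison of the two because labs' results are not uniform.

In this simulation, the common genotyped SNPs are themselves the causal loci. Their homozygosity affects the trait whether or not it falls within a run, and F_UNI measures it directly. The standard analysis therefore fits.

1. Calculate F_UNI from the causal SNPs with PLINK's `--ibc`, taking the Fhat3 column.
2. Calculate the target slope as −Σ2p(1 − p)d, where p is each SNP's allele frequency and d is its homozygosity penalty.
3. Generate 200 replicate traits with fresh noise.
4. Regress each on F_UNI and ten principal components.
5. Compare the mean slope with the target, using its standard error across replicates.

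We will judge the simulator by the F_UNI slope.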